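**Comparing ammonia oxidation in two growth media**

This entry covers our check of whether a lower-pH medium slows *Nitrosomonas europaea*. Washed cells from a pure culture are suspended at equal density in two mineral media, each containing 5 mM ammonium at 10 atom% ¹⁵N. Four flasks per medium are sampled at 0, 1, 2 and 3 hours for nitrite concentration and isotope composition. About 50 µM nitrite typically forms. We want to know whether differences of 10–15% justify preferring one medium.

Calculate these rates from the initial ¹⁵N fraction of ammonium, F. That calculation becomes misleading when regenerated, unlabeled ammonium appreciably dilutes a small pool, as can happen in natural communities. These flasks hold a pure culture in 5 mM ammonium. Even a release of 10 µM from the cells would shift F by only about 0.2% of its value, so neither repeated measurements of F nor parallel labeled-nitrite flasks are needed.

1. Multiply each nitrite concentration by its ¹⁵N fraction. This gives the concentration of labeled nitrite. The culture contains no nitrite oxidizers, so nitrite is the product to follow.
2. Fit labeled nitrite against time separately for each flask, allowing an intercept. The intercept accounts for nitrite carried over with the cells.
3. Inspect the plots and check the final pH. A lag or plateau may indicate recovery from washing or oxygen shortage, while pH drift would change the comparison you intended to make.
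4. Divide each slope by the initial F, here 0.10. This converts labeled nitrite production to total ammonia oxidation, because the substrate's labeling stays effectively constant.
5. Normalize each rate to cell count or protein. Small differences in inoculum could otherwise be mistaken for a medium effect.
6. Calculate the ratio of mean rates between media and its confidence interval, using flasks as the replicates. Successive samples from one flask are not independent.
7. Report the result as a difference in ammonia oxidation. If the lower-pH medium is 10–15% slower and the interval for the ratio excludes 1, conclude that it slows oxidation under these conditions, and prefer the other medium where activity is the priority. If the interval includes 1, report that the assay did not resolve a difference.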